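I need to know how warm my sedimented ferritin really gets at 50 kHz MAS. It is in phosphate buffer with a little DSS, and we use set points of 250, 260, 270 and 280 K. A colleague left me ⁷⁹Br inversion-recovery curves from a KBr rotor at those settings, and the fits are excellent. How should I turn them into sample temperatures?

Solve T1 = 0.0145 + 5330/T² + 1.42×10⁷/T⁴ + 2.48×10⁹/T⁶, in seconds and kelvin, but regard the answers as provisional. Friction may carry you past that equation's limit of about 296 K, where a mere 2% error already means 4 K. The resulting range can be 50% too wide even when it mirrors your settings, and KBr's two thermometers can be some 10 K apart. Reports are mixed, so establish whether this affects your instrument.

First, put the KBr back in at the protein's spinning rate and gas flows, and collect the shift alongside T1. After drift correction, each 0.025 ppm decrease from a slow-spinning reference of known temperature means one kelvin of warming.

Next comes the deciding measurement. At every setting, read the ferritin sample's water shift δ in ppm against DSS and calculate T ≈ 96.9(7.83 − δ). Make sure you have not picked an additive's hydroxyl peak.

Finally, examine offsets and ranges as separate questions. Choose water if one KBr method reproduces its range within about 2 K, and report any outlier without averaging it in. Should all three conflict, carry each through your analysis.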